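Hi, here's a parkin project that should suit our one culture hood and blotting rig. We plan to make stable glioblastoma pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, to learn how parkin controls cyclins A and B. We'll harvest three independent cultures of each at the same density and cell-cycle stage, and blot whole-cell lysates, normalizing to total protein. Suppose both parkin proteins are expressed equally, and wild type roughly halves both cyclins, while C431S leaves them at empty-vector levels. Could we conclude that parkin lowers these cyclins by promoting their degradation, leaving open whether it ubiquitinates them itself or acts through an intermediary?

The supposed result is a halving of two steady-state protein levels. Each level reflects synthesis divided by the degradation rate constant, so halving synthesis and doubling degradation would give the same blot. The question is whether the controls separate them.

Vector integration and antibiotic selection can alter growth, but all three pools share them, and pooling averages over insertion sites. Parkin could lower both cyclins by holding cells in G1, but harvests are matched for stage and density. Total-protein normalization avoids reliance on a housekeeping protein that parkin might affect, and whole-cell lysis makes relocation an unlikely explanation. C431S can trap ubiquitin on its substituted serine and still bind partners, yet it leaves the cyclins at control levels. Its equal expression therefore argues against simple overexpression burden and supports a requirement for ligase activity.

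Active parkin, however, ubiquitinates many proteins. If one is a transcription factor or a signalling protein controlling translation, cyclin production could fall while cyclin lifetime stays unchanged. Cyclins A and B share transcriptional regulators, so one upstream change could lower both, even at a matched cell-cycle stage. C431S would be inactive in that route too, giving exactly the proposed pattern. Allowing for an intermediary does not rescue the conclusion, because the intermediary might control synthesis.

Turnover must therefore be measured, and a cycloheximide chase of the three stage-matched pools fits the available hood and rig. Since cycloheximide also stalls cell-cycle progression, the chase should be short, with each cyclin expressed relative to its own starting level. Faster loss with wild type than with either control would support degradation, whereas equal, measurable decay would point towards synthesis.

Without that chase, there is a real risk of mistaking reduced production for increased destruction. The planned blots support only the conclusion that parkin lowers cyclins A and B in a manner dependent on its catalytic cysteine.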